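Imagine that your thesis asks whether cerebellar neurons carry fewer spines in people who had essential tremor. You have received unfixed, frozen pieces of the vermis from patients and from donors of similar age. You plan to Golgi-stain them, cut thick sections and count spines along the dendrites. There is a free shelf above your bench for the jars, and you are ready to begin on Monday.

Brain that was frozen without fixation starts consuming itself when it thaws, and it does so much faster when warm. On that shelf, you might end up with a quarter of the neurons you could have had, and lose many of the very spines you came to count.

Instead, put thin, barely thawed slices into cold Golgi-Cox solution. Keep them dark in an ice-water bath for thirty days, refreshing with chilled solution after one day and then roughly weekly. Your dendrites will look a little shorter. The supporting evidence is slim, so confirm the benefit on spare tissue from one donor.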